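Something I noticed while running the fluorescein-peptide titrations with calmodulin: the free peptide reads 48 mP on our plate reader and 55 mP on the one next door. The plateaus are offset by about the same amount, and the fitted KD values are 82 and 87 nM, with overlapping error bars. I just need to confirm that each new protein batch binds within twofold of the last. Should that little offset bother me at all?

No, that offset shouldn't bother you. A shift of about 7 mP at both ends of the curve is typical of a small difference in G factor calibration between readers. The fit absorbs it into the baseline and plateau, leaving the KD essentially unchanged. Your values of 82 and 87 nM differ by about 6 percent, far inside your twofold limit.

Carry on with your batch checks, using one reader when convenient and letting both baseline and plateau float in the fit. Keep the peptide concentration, calcium and temperature constant, and run a frozen aliquot of a good batch alongside each new one. Keeping that same reference throughout also catches gradual drift that comparing only with the previous batch would miss.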